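Particle sizing is used to choose which fusions of antigen and self-assembling peptide merit vaccine testing. A fusion showing no particles can nevertheless greatly improve antibody responses, perhaps through interactions with immune cells. A size requirement saves animals while risking a good candidate.

Counting visible organoids is a quick way to tally mammary progenitors. It overlooks those that make small clones, which show up when apparently empty wells are replated. Each shortcut saves work by dismissing atypical positives unexamined.

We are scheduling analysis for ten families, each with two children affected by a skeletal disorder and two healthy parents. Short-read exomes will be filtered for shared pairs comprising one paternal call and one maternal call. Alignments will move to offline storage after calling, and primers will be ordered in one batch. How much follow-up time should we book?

A schedule based on that shortlist inherits its all-or-nothing rule, and omits whatever real cases fail it. Parental calls stand where particles and visible organoids stood: true carriers sometimes lack them, especially near repeats. We would book too little time and might order no primers for a causal gene. The miss rate is unknown, so measure the workload.

1. List every gene in which siblings share two or more rare heterozygous variants, then rank and phase with parental genotypes.
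2. Count well-supported variants called in neither parent, inside and outside repeats, and book review time accordingly.
3. Keep alignments online, and examine both parents' reads before dropping any such variant.
4. Only then order primers for Sanger confirmation.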